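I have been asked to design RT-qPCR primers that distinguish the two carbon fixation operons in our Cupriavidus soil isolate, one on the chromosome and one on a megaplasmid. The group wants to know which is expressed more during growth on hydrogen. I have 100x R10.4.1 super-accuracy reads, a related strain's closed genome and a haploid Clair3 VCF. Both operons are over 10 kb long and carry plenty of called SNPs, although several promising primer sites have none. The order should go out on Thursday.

Ordinarily I would apply the VCF to the reference and design against the result. That fills every uncalled position with the reference base, which is unsafe here. In long, similar operons crowded with variants, reads can align to the wrong copy and dilute a real allele until Clair3 reports nothing. Swapped reads can leave coverage level. A hidden mismatch near a primer's 3′ end could then masquerade as low expression.

So I need each operon's own sequence before I choose primers.

1. I will get the repeat boundaries by aligning the reference against itself with `nucmer --maxmatch --nosimplify`, running `show-coords -rTH -I 60`, dropping self matches and merging the intervals.
2. I will compare variant counts per 100 bp with the rest of the genome, adding differences visible only in the pileup, since the VCF may undercount.
3. I will examine allele fractions along both operons. A split well beyond single-copy noise is a warning, especially if one base belongs to the sister operon.
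4. I will repeat the calling in Medaka with the matching basecaller model. Most other callers share this weakness, so their agreement would mean little. Medaka can recover such sites, but the evidence is slim, and the next step will test its answer.
5. I will build each consensus from reads running well into unique chromosome or megaplasmid sequence, preferably at both ends, or from a de novo assembly spanning the operon. This deserves most of my time. I must count those reads and see the splits disappear before comparing with the reference. If splits remain, I will look for a third copy or a mixed culture.
6. I will accept a primer site only with that copy-specific support. Other uncalled stretches get the note "no variants called; sequence unresolved in a variant-dense repeat."

If too few reads reach the flanks, the order waits for a longer library.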